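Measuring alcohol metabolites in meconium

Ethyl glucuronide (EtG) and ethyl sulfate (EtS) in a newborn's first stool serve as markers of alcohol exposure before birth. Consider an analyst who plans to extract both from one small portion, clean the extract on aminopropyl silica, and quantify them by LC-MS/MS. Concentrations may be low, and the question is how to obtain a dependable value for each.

Above all, elute in stages, with an impurity wash between EtS and EtG. A single pass of ammonia in methanol gives almost complete recovery from clean standards, but meconium treated this way shows large interferences. Ammonia in acetonitrile, in bench experience, releases EtS while leaving EtG and impurities on the sorbent. Two strengths of formic acid then separate what remains.

Make all solutions fresh, by volume.

1. Homogenize 200 mg meconium in 0.5 mL methanol with deuterated standards. Extract with 1 mL hexane, centrifuge, and reserve the hexane layer. Mix the remainder with 1 mL acetonitrile and centrifuge again.
2. Condition a 100 mg cartridge with 1 mL hexane, apply the reserved layer, and elute fatty acid ethyl esters with 1 mL dichloromethane.
3. Pass through 1 mL methanol, followed by 1 mL of 1% aqueous formic acid.
4. Apply the acetonitrile/methanol supernatant, rinse with 1 mL methanol, and dry under vacuum for 3 minutes.
5. Elute EtS with 1 mL of 5:95 ammonium hydroxide (25% stock)/acetonitrile.
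6. Remove impurities with 1 mL of 1% formic acid in methanol and then 1 mL methanol. Discard both, and dry for 3 minutes.
7. Elute EtG into a fresh vial with 1 mL of 3% formic acid in methanol.
8. Evaporate each fraction on its own under nitrogen at 50 °C, since wet mixing produces ammonium formate, which may reduce the signal. Unite the residues in 100 µL of 0.1% aqueous formic acid.

For meconium on CHROMABOND NH2, expect recovery of about 90% or more and quantification limits of a few ng/g or below. A different sorbent or matrix, or omission of the hexane and dichloromethane steps, is acceptable only if recovery and cleanliness hold when spiked matrix is run beside the full procedure, with every fraction assayed for both analytes and interferences.

Matrix effects can remain above 20% after cleanup. For routine work, follow all eight steps and use matrix-matched calibration.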